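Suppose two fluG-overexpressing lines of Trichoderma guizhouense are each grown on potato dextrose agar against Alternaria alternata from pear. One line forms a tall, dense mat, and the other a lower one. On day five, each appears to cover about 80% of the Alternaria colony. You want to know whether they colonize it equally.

Do the matching percentages settle it?

No. An overhead view misses thickness and buried growth. A thicker strain can colonize more heavily at the same apparent coverage, though the evidence is thin.

What else should you measure?

After photographing three or four plates per line, harvest each whole Alternaria colony with its overlying Trichoderma. Extract DNA and count Trichoderma copies by absolute qPCR with validated, specific primers.

What if the counts clearly differ?

Report both coverage and copies, remembering that spores and dead cells contribute DNA. Do not call the lines equal.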